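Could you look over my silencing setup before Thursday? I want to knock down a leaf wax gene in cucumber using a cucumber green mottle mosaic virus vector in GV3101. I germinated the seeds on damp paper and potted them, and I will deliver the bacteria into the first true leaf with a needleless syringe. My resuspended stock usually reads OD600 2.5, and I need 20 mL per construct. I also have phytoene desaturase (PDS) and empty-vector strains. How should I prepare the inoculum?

Most people would start at the customary OD600 of about 1.0, and you should too. That density becomes a liability when germinated seeds lie in the suspension for many hours, where silencing often peaks at a much lower concentration. Your plants first meet the bacteria through a syringe pressed against a leaf, which is the use the customary figure was meant for.

Grow each strain with its antibiotics at 28°C for about a day, and resuspend the cells in 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone. If the stock reads 2.5, you need 20 × 1.0 / 2.5 = 8 mL of it, plus 12 mL of buffer. Infiltrate gently through the underside of the leaf, and treat the PDS and empty-vector plants at the same density on the same day.

Watch the new growth on the PDS plants for bleaching, using the empty-vector plants to recognise ordinary viral symptoms. Then measure your wax gene's transcript by RT-qPCR in leaves at equivalent positions.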